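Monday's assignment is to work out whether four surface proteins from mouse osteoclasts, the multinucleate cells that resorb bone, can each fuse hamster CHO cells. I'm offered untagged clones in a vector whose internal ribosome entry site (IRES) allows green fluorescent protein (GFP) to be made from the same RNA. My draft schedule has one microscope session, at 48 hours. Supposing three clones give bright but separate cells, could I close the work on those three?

I couldn't yet, since brightness tells me only that the plasmid arrived and was transcribed. In human 293T cells, two NSP1-1 fusion proteins from species I rotaviruses give just that picture from IRES constructs at about 48 hours. Expressed alone, they fuse those cells weakly at 18 hours. Whether this carries over to bone proteins in CHO cells is an open question, but if it does I would abandon real activity.

So each negative clone needs a partner plasmid with the same backbone and only the untagged gene. I'll transfect equal DNA and fix separate wells of both versions at 18 and 48 hours, staining nuclei and F-actin to reveal fused cells. Empty vector, a GFP plasmid and a known fusion protein go alongside. If that protein fails, I repair the assay before judging anything.

Fusion in either version counts, and I'll continue with the version and time that show it. If both stay blank with working controls, I'll try another line and check expression. I'm booking both microscope sessions now.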